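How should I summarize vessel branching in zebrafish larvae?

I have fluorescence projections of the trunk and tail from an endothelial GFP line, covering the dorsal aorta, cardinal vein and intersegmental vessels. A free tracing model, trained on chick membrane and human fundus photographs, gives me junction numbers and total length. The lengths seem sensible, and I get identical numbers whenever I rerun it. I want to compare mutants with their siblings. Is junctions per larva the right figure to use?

Best answer: It can be, but first zoom in on the aorta and cardinal vein. A model moved to unfamiliar images can trace one broad tube as many interconnected thin ones. Those short connections contribute little length but lots of junctions. A mutant with a swollen vein could then look highly branched. Identical reruns only tell you that the program is deterministic.

In skinfold chamber fluorescence images, the excess can approach tenfold while the overlay still looks good. Evidence is sparse even there, and errors vary with image type, so test your fish directly:

1. Decide which vessels belong in the count, including the smallest ones and the caudal plexus, and hold both methods to that decision.
2. Pick mutants and siblings covering the range of vessel widths. Outline regions on the thickest vessels and a comparison region on the intersegmental vessels.
3. Trace them and mark junctions on the raw images before consulting the overlay. Keep to one scorer.
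4. Examine the enlarged overlay along each broad vessel. One lumen should have one centerline, without internal loops, side-by-side tracks or bridges. The caudal plexus has real loops, so judge against the raw image.
5. Look for multiple markers at single forks, followed by artifacts and then untraced branches.
6. Record within-vessel junctions, duplicates, artifacts and omissions separately.
7. Work out automated/manual on identical regions for each genotype. Plot manual minus automated against their average, once for junctions and once for length. A descending trend means that overcounting increases with the count and no constant offset will remove it.

You can compare genotypes in relative terms if spurious junctions are scarce and the ratios match. If they are plentiful or depend on genotype, score by hand, retrain on fish, or use length after confirming it against your tracings. Merging nearby markers or filtering those inside wide vessels is unproven, so any such fix needs checking on fresh larvae.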